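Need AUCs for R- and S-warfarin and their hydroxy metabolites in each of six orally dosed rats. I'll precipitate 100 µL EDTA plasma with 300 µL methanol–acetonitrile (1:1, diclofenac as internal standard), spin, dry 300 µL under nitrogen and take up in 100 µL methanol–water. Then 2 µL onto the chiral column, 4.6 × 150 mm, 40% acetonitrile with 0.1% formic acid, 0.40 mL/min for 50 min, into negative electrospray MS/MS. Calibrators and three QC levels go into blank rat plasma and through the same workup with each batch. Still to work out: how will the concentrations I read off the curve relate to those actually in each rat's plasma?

A warfarin molecule begins mostly bound to albumin. Three volumes of organic solvent denature that protein and release it, just as they release warfarin spiked into a calibrator. It then passes through spinning, drying and redissolving without appreciably evaporating or racemising. The hydroxy metabolites behave similarly, and calibrators share the transfer losses.

At the electrospray source, the molecule could compete for charge with surviving plasma components. Diclofenac elutes at a different time and would not correct local suppression. However, the plasma calibrators already account for typical suppression, so only differences between each rat and the blank plasma matter, and these would need to exceed roughly 15%. Each injection carries the equivalent of just 1.5 µL of plasma onto a wide column. Salts and EDTA leave early, while phospholipids tend to be retained strongly, and the long separation makes a large, rat-specific overlap unlikely.

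The readings should therefore match each rat's total plasma concentrations, bound plus free, within roughly 15%, or 20% near the quantification limit, and are suitable for AUCs. The metabolite values represent the unconjugated forms. No dilution or recovery correction is needed, because the calibrators undergo the same workup.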